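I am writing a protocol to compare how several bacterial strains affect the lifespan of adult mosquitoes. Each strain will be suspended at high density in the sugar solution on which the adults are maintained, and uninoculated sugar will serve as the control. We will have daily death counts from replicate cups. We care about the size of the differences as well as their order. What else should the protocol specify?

Specify continuous access to sterile water on its own feeder, plus matched cups without water for every strain and the control, all from one cohort. If only one condition is affordable, provide water.

A suspension offered as the sole liquid adds water restriction to infection, and the sugar control experiences neither. The penalty can range from days with an aggressive strain to more than a week with a mild one, shrinking differences even when the order holds. Evidence is sparse, so estimate it for each treatment:

Water effect = median survival with water − median survival without water.

Separate the feeders to prevent wicking, change water daily, renew sugar uniformly and keep clean sugar out of exposed cups. Verify infection in both conditions by selectively plating about six guts per group from spare cups at 24 to 48 hours. Accept at least four positives in exposed groups and none in controls, then count again later.

Test the strain-by-water interaction in a survival model accounting for cup and cohort. Report each condition with its gut loads, since water may also help by lowering exposure.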